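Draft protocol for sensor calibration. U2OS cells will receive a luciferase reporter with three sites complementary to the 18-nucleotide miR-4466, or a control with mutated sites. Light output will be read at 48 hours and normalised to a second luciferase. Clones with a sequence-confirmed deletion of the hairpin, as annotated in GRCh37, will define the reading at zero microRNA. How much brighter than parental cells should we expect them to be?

Comments. The zero on this scale is inferred from a genome annotation. For so short a sequence, an annotation may record just one of several possible origins, especially when repetitive regions were left out of the assembly. Removing the recorded site then needn't empty the cell of the product.

GRCh37 puts miR-4466 on chromosome 6, but the sequence also occurs in a transcribed spacer of ribosomal DNA, most of which that assembly lacks. Should the repeats supply active RNA, the clones would brighten too little. You might reject a sound sensor, or set a false zero and underestimate every later sample.

No fold change can be predicted yet. Transcribed repeats aren't necessarily a source of mature RNA, laboratories have obtained mixed results with such microRNAs, and the effect of this deletion remains open. Add these steps before calibrating:

1. Query a telomere-to-telomere assembly with the mature sequence alone, and list each match as a possible source.
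2. Measure mature miR-4466 in parental cells and every clone, using equal RNA inputs.
3. Include a synthetic RNA pool without miR-4466 to establish the assay's background.
4. Let a clone define zero only if its RNA falls to that background from a clear parental signal. Otherwise, report the fraction remaining, and take the mutated reporter as your unrepressed reference.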